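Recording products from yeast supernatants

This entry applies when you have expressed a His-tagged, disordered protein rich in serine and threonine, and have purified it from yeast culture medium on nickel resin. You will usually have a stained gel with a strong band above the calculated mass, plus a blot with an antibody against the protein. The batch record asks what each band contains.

Such bands arise as yeast adds O-linked mannose to exposed chains and its proteases cut them. The sugars can more than offset the lost length, so even the top band may be a fragment.

1. Mark lysines, arginines, serine/threonine-rich stretches and histidine clusters. This shows whether a cut at a basic residue could release a tagless, glycosylated piece. Such pieces can copurify even in guanidine, probably through their own histidines, although that mechanism is inferred.
2. Compare anti-tag and anti-target blots, ideally with constructs tagged at opposite ends, because capture does not prove the tag remains.
3. Inspect the bottom of the stained gel, since small tagged pieces can escape blotting.
4. Edman-sequence every major band, as this locates its start directly. Residues from there to the construct's end, multiplied by 110 Da, give the approximate maximum polypeptide mass.
5. Use periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only lane, because PNGase F leaves O-glycans attached.
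6. Record apparent mass, reactivity and "possibly truncated" unless you have evidence for both ends.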